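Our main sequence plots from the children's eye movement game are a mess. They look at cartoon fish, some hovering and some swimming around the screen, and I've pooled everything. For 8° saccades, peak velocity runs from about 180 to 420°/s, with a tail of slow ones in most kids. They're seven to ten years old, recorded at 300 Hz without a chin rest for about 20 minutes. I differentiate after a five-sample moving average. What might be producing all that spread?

Most likely you're pooling different kinds of movement and different children. Around 300 to 400°/s is plausible at 8°, so the slow tail is the part to explain. Plot each child separately, then inspect about 20 slow and 20 typical raw traces for these causes:

1. Pursuit may be mixed in. With swimming fish, the detector can count pursuit as saccade, inflating amplitude, and catch-up saccades can themselves be slower or curved. If the tail shrinks with hovering fish alone, fit the conditions separately and subtract pursuit velocity.
2. Head movement, partial blinks and merged saccades can masquerade as slow 8° movements. Look for dropouts, pupil jumps and double velocity peaks. Exclude events within about 100 ms of lost tracking, and calculate degrees from the current viewing distance.
3. Tiredness and boredom really do slow saccades. Compare the first and last five minutes, and switch to short blocks with breaks if they differ.
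4. Your 17 ms average blunts a saccade lasting about 40 ms, though that mostly lowers all the peaks. Try a five-sample, second-order Savitzky-Golay derivative on unsmoothed positions.

Keep clean slow saccades, since a velocity cutoff would bias the fit. If things stay messy, add a two-minute block of stationary fish with a forehead rest to get each child's reference curve.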